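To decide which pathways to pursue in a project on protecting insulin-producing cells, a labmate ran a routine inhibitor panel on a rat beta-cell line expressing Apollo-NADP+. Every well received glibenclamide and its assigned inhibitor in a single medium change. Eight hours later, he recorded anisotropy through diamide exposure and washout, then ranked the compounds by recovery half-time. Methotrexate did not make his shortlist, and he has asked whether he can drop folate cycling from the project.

Most people would start by dosing everything together, but continuous methotrexate can mask folate dependence, possibly by preventing NAD kinase from expanding the NADP+ pool. He should retain eight hours of glibenclamide and add methotrexate or vehicle for only the last hour. He should then compare final washout anisotropy minus baseline, since acute inhibition lowers the plateau without detectably shifting the half-time. A pilot must confirm the timing in his line, and the unproven kinase explanation requires NADP pool measurements. Until he has rerun the test, folate cycling remains a candidate.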